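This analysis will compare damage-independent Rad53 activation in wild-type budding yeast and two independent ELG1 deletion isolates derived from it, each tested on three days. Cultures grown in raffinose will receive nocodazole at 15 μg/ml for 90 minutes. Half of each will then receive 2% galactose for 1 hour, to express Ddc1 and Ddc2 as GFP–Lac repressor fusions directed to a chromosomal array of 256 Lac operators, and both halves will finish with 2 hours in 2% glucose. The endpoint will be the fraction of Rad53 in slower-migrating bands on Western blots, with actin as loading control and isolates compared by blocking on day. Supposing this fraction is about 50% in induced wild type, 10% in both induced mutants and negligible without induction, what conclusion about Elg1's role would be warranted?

If this result misled, the likeliest cause would be a weaker trigger in the mutants, which neither actin nor the uninduced lanes would reveal. Loss of Elg1 increases recombination, and 256 tandem operators can contract, leaving fewer sites for the fusions. However, a fivefold loss of signal would require substantial contraction in most cells of both isolates, to a similar functional extent. Even elevated recombination affects a small minority of cells per generation, and independent clonal contractions would probably give different values. Matching isolates make this explanation unlikely, although a Southern blot would settle it.

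Poorer induction or arrest could also affect both isolates. Yet raffinose permits rapid induction, and elg1Δ cells have no expected defect in galactose response or nocodazole arrest large enough to turn 50% into 10%. A GFP blot and a look at foci and budding would confirm this cheaply.

The warranted conclusion is that Elg1 is needed for efficient Rad53 phosphorylation when Ddc1 and Ddc2 are artificially co-localised in nocodazole-treated cells. Its loss reduces the shifted fraction by about 80%, leaving some Elg1-independent activation. The data do not identify the affected step, show a direct action or implicate PCNA unloading, nor do they establish the same requirement after real DNA damage.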